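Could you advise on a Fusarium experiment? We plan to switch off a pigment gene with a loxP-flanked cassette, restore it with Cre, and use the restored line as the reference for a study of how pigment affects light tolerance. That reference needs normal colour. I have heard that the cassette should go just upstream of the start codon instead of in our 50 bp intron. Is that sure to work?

No, but it is the better choice. In Fusarium, the loxP scar left in a short intron can substantially impair the gene even with splice signals intact, which would give you an underpigmented reference. A scar just upstream of the start codon allows much better recovery, although results differ between labs.

Insert about 7 bp before the start codon. After excision, grow equal plugs beside the wild type and disrupted parent, comparing colour onset and intensity. Expect largely restored colour, and use a line that matches the wild type. Should none match, make your reference by scarless replacement.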